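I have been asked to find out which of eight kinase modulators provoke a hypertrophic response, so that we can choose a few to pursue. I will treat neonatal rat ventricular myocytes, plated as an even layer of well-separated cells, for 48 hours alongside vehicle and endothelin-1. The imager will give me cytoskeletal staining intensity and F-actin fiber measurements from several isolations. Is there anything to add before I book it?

The case that would make me change this plan is a flat culture of human stem cell-derived cardiomyocytes. There, some protein kinase C modulators raise NPPA or NPPB about two- to fivefold while low-magnification images look like vehicle, even with a working endothelin-1 control. With those cells I would need qPCR for both genes before dismissing anything.

But mine are neonatal rat myocytes, in which cytoskeletal intensity and fiber measurements, taken together, broadly follow the hypertrophic transcripts. Clumping can spoil the fiber analysis, but a well-separated layer suits it, and I will see the state of the cells during my normal image review.

So I will keep the acquisition settings fixed, confirm that endothelin-1 separates from vehicle, and express both measurements relative to vehicle from the same isolation. Each isolation counts as one replicate. Compounds that shift the readouts reproducibly go forward, and those that resemble vehicle drop down the list. Broad agreement with gene expression is enough for this choice, so I am booking the imager as planned.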